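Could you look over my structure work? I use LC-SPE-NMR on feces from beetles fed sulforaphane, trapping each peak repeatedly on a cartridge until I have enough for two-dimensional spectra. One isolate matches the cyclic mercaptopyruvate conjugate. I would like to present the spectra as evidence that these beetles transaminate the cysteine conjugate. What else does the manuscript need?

This compound can form spontaneously during cartridge cleanup from a 4-amino analogue that retains the cysteine nitrogen, so even perfect spectra cannot establish transamination. Run fresh, untrapped extract by negative-mode LC-MS, seeking m/z 295.025 eluting before your compound at 296.009, and compare after trapping. Then feed the [¹³C₃,¹⁵N]cysteine conjugate. Expect gains of four and three daltons respectively, and distinguish the products by retention time, since both reach nominal 299. Retained ¹⁵N favors enzymes that oxidize the amino group, although none has been identified and parallel transamination remains possible.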